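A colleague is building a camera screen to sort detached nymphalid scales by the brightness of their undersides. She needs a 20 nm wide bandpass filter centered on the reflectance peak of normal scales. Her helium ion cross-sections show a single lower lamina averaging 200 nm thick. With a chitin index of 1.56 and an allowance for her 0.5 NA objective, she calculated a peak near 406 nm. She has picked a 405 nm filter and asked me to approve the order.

That filter would probably miss the peak, so the screen could rank abnormally thin scales as the brightest. Real laminae tend to show peaks and troughs 40–80 nm to the red of those calculated from sections, as if they were 20–25 nm thicker. Her working prediction should be about 445–485 nm.

Her arithmetic is correct, and recutting is unlikely to help. A 5° tilt conceals only about 1 nm of thickness, and deducting a metal coat moves the calculation further toward the violet. Nobody has established what causes the discrepancy.

I recommend holding the order. The corrected range is wider than her filter, and experience differs between laboratories, so she needs to check the shift on her own equipment. She should record underside spectra from scales of several thicknesses, section those scales, and fit one wavelength offset between measured and calculated features. If it also predicts scales left out of the fit, she can add it to 406 nm and buy the nearest filter.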